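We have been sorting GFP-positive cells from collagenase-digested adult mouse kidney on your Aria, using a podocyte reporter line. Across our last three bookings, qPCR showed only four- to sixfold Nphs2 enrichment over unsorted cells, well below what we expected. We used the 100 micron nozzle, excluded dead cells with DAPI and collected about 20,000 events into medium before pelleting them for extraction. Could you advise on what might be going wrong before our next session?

My best bet is that autofluorescent proximal tubule cells are entering your GFP gate. Podocytes are rare and poorly released from whole kidney, so even a little spillover can dominate. Plot GFP against a neighbouring channel such as PE, using identically digested reporter-negative kidney, and collect only events clearly off the autofluorescent diagonal.

Next most likely are doublets or podocyte fragments stuck to other cells. Tighten the forward and side scatter singlet gates, and add DRAQ5 to require a nucleus, since debris also passes as DAPI-negative. Filter just before sorting and keep cells cold with 1 to 2 mM EDTA.

You may also be losing podocytes after collection. Twenty thousand fragile cells pellet unreliably, leaving little RNA relative to background. Sort directly into 750 µl TRIzol LS, bring the sample contribution to 250 µl with water, and extract with a carrier.

At the next booking, use a purity mask, reanalyse a small aliquot and sort a few hundred events onto a slide. Dim, granular cells indicate tubules, while clumps or green specks indicate doublets or fragments. If you see single, convincingly green cells, compare direct lysis with pelleting. Run Nphs2 and Wt1 alongside Lrp2 and Pecam1 to identify tubular and endothelial contamination, and check raw Cts, since a reference gene near 30 makes the ratio unreliable. Your unsorted comparator should be whole kidney digest, as any glomerular enrichment lowers the apparent gain.

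If purity remains poor, confirm podocyte-restricted GFP in a section, then isolate glomeruli by Dynabead perfusion or sieving before digesting to single cells. This removes most tubules before they reach the sorter. The 100 micron nozzle is fine.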